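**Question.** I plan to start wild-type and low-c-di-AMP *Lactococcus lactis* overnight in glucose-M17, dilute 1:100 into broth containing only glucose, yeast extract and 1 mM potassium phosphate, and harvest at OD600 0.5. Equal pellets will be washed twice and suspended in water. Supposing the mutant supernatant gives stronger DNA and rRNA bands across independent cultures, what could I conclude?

**Best answer.** The rich overnight culture catches the eye, since organisms can retain tolerance from an earlier environment. Killifish tested after warm acclimation, for instance, remain unusually heat tolerant after weeks in the cold. In your organism, glucose-M17, heart infusion or added NaCl can make a fragile mutant look sound in water.

That masking depends on protective conditions in the final culture, and yours has none. The harvested cells will have grown for several generations in unsalted glucose-yeast extract broth, the medium that exposes the defect.

Run it as written and read the gel in the ordinary way. Stronger bands would mean that the mutant lyses more readily than the wild type under these conditions. Report that as a qualitative difference, along with your medium and harvest density.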